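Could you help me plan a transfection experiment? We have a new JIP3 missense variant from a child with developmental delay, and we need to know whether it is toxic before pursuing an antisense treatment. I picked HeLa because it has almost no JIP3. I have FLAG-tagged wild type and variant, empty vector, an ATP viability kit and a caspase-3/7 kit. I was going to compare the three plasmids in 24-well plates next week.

Run those three plasmids both with and without JIP4 knockdown. HeLa has abundant JIP4, a paralog in whose presence even wild-type JIP3 can cause apoptosis, so your planned comparison could miss the whole difference.

Plate at about 70% confluence. The next day, transfect 7.5 nM control or JIP4 siRNA with RNAiMAX. After 24 hours, add plasmid at 1 µg/mL with Lipofectamine 2000, leave it overnight, and allow 24 hours of recovery. Adjust these doses so that vector cells stay healthy.

Run both kits, and blot spare wells for JIP4 loss and equal FLAG signal. Divide readings by the vector value for the same siRNA, and test the construct-by-siRNA interaction over independent repeats.

Toxicity that survives knockdown only with the variant supports a toxic gain of function. Should both constructs remain toxic, verify depletion and titrate expression.

The precedent is limited, and excess combined activity is only a plausible explanation. Try a second siRNA, then check that patient cells fare worse than corrected controls and recover when JIP3 is lowered.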